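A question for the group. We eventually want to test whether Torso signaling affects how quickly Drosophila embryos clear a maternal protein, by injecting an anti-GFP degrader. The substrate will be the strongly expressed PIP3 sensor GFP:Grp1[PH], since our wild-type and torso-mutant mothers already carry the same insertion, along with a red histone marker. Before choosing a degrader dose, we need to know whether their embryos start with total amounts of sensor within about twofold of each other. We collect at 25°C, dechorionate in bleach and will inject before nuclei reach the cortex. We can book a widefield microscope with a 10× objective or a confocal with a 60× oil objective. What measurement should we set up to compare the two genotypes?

The quantity needed is total sensor per embryo at the age of injection, and only to within twofold. This sensor moves between cytoplasm and membrane according to PIP3, which Torso signaling could influence. Local brightness could therefore differ between genotypes that contain identical amounts of protein.

At 60×, a confocal section samples a small patch near the surface, where redistribution matters most. Adding deeper sections soon stops helping because yolk scatters light and the oil objective is mismatched to the specimen. At 10×, widefield collects from the whole length of many embryos and through much more depth. It still favors the near surface, but Torso acts mainly at the poles, so redistribution seems unlikely to shift the summed signal anywhere near twofold.

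With very weak expression, yolk autofluorescence would set a floor and make the genotypes look falsely alike. A strongly expressed sensor should sit well above that floor. The nearer limit is camera saturation, which would also flatten a real difference, so a short exposure suits this case.

Collection time could matter if it stretched over many hours, as synthesis and turnover changed the pool. Within roughly the first hour at 25°C, nuclei are still internal, and much of the GFP deposited during oogenesis should already be mature. Too little bleach leaves scattering chorion and too much damages embryos, but an ordinary treatment shared by both genotypes should bias neither.

Dividing by red histone is tempting, but it introduces a second maternal load that could vary independently. A western blot would avoid the optical bias, although that bias looks too small here to justify the extra work.

I would use the 10× widefield to measure integrated GFP fluorescence from about twenty live, dechorionated embryos per genotype at injection age, side by side with identical settings. I would subtract the signal from similarly aged embryos lacking GFP and confirm that the brightest embryos do not saturate the camera. If the genotype ratio and its confidence interval fall between 0.5 and 2, dose selection can proceed. I am quite confident this is accurate enough for that decision.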